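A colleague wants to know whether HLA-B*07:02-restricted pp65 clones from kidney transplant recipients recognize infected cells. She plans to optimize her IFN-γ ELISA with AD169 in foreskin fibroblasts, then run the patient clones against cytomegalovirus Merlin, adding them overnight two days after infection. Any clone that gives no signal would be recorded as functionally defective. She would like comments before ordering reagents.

The weak step is treating silence against Merlin as a fault in the clone when the assay has only been shown to work with AD169. HLA-A*02:01-restricted pp65 NLV clones that recognize AD169 can drop to background on MRC-5 fibroblasts infected 48 hours earlier with clinical-like TB40-BAC4. Healthy T cells can thus look defective.

It remains unproven that this carries over to her allotype, epitope or strain. Reports also differ among labs: a highly active pp65 line can degranulate against Merlin, and engineered T cells release IFN-γ during continuous co-culture with TB40. The place to start is a small trial of her own system.

1. She should choose a dependable HLA-B*07:02-restricted pp65 clone and test it on Merlin-infected, AD169-infected, peptide-loaded and uninfected cells from one fibroblast line. The Merlin wells matter most. AD169 is a positive control whose signal wanes with time.
2. She should divide the plate between T cells added with the virus and T cells added 48 hours afterward, without altering the dose. Both halves should be read undiluted after 24 and 48 hours of co-culture.
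3. She should include an HLA-C*07:02-restricted IE-1 CRV clone on the same infected targets. Her fibroblasts must then carry both B*07:02 and C*07:02, as C*07:01 will not serve. They should receive 300 U/mL IFN-γ for 72 hours before infection, followed by washing. This gives an unimpaired control response with TB40-BAC4, and the plate will show whether it does so with Merlin.
4. If the controls succeed but Merlin draws no pp65 response, the first options are a longer uninterrupted co-culture, a more avid clone or a different dose, tested singly.

I recommend ordering enough for this plate now. The patient clones should stay frozen until the reference clone responds to Merlin, and then be tested under those conditions, each with its own peptide control.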